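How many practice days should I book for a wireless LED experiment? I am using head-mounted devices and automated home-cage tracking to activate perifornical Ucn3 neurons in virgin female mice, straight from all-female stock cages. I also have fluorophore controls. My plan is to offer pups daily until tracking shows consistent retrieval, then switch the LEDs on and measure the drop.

Best answer: Book none with pups. Even one unstimulated first encounter can establish parenting that activating these neurons no longer overrides, so your practice days could erase the effect. Habituate to the device alone, then run three five-minute pup tests a day apart: LED ON, OFF, ON. Give controls identical order and light, and test the group-by-session interaction. Expect controls to improve and stimulated females to falter mainly in the second ON session, so keep going if day one looks ordinary. The order evidence is thin; pilot both orders if animals allow.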